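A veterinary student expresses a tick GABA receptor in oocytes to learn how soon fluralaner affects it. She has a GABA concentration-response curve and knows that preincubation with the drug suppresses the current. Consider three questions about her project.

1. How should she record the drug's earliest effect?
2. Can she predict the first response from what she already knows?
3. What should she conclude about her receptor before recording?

1. She should co-apply drug and low GABA (around EC10 or below) to unexposed cells after a stable baseline. For each pulse separately, she should express peak and final current as percentages of the last control's values.
2. She cannot, because an allosteric antagonist may potentiate before it inhibits. On fly RDL, lotilaner gives a first peak near 130% and later peaks near 70%, whereas fipronil inhibits immediately. Preincubation hides that rise.
3. She should leave the initial direction open. Evidence for overshoot is thin and covers neither fluralaner nor ticks, so her first pulses must decide.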